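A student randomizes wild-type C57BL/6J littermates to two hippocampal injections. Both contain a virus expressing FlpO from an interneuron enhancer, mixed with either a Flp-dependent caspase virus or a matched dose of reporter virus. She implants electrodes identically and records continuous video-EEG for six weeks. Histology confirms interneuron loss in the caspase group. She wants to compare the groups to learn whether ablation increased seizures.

1. How do these seizure counts arise?

They reflect the animals' inherited susceptibility, the surgery and viral exposure, and any effect of ablation.

2. When would comparing groups mislead?

It misleads when only the ablated group carries a driver insertion. Operated Vgat-FlpO heterozygotes can seize without ablation, so such experiments need carrier controls and baseline EEG.

3. Can she proceed as planned?

Yes. Her mice are all wild type, so no insertion distinguishes the groups, and their procedures match. She should compare seizure frequencies directly, treating each mouse as one observation.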